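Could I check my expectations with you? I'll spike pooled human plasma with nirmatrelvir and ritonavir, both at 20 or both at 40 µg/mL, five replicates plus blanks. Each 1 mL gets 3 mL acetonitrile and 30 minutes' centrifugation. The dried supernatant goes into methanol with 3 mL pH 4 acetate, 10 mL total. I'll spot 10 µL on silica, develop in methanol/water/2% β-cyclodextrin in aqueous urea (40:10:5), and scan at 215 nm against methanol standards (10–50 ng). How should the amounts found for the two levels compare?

The dilution sets the expected load. Each 1 mL of plasma contains 20 or 40 µg of each drug, giving 2 or 4 µg/mL in the final 10 mL. A 10 µL spot therefore carries 20 or 40 ng at full recovery, and both amounts lie within the standards.

The scanner responds to reduced reflection of 215 nm light, which is not specific to either drug. Residual protein, urate and lipids could all contribute. However, three volumes of acetonitrile remove nearly all the protein, each spot represents only 1 µL of plasma, and the remaining material matters only if it migrates with a drug. Background from the mobile phase is shared with the standards. An interferent equivalent to 5 ng would give readings of 25 and 45 ng, lowering the ratio to 1.8, but a band that large would also be evident in the blanks. With no drug present, those tracks should show baseline at the drug positions, even if there are bands elsewhere. Because the plasma is pooled, its background cannot create a difference between the levels.

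Signal could instead be lost if drug were trapped in the protein pellet, especially the highly protein-bound ritonavir. That binding is reversible, however, and 75% acetonitrile denatures the proteins while readily dissolving these amounts of both drugs. Losses should be modest and approximately proportional. A 10% loss, for example, would give 18 and 36 ng and leave the ratio unchanged. Distorting it would require substantially different recoveries at the two levels, which is unlikely here.

The higher level should therefore give about twice the amount found at the lower level for each drug: close to 40 versus 20 ng per spot, corresponding to about 40 and 20 µg/mL in plasma, perhaps slightly less through extraction losses.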